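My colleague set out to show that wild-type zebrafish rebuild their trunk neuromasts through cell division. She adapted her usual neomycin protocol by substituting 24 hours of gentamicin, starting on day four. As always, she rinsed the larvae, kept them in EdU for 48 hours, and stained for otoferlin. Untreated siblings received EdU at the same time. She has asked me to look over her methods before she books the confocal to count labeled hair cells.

The EdU step needed to move when the exposure grew longer. After an hour of neomycin, the burst of division still lies ahead. After a day of gentamicin, much of the DNA synthesis has probably happened, so her groups could look alike despite good regeneration. She should repeat with 200 µM gentamicin and 500 µM EdU together for 24 hours, followed by 48 hours in plain medium, giving controls EdU alone. The evidence for this failure is only qualitative, so her existing slides are worth counting alongside the new ones.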